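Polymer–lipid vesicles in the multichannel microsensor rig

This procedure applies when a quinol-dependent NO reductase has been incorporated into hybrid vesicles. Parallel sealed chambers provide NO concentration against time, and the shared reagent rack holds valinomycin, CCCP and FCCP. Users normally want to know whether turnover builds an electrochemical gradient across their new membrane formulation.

1. Screen the reagents on enzyme in detergent first. Run each ionophore, any intended mixture and solvent at working strength with your usual donor. No gradient forms here, so treated rate / solvent rate exposes direct effects. Valinomycin can inhibit enough to make a tight formulation appear leaky. Evidence across enzymes is sparse, so screen every new protein.

2. Uncouple with one protonophore that scores near 1, trying 10 µM CCCP first. Avoid the customary valinomycin pretreatment, because any inhibition persists through later additions.

3. Load fresh vesicles into separate protonophore and solvent chambers, and record until NO runs out. Complete curves reveal where activity peaks.

4. Divide the uncoupled slope by the coupled slope at equal NO, usually within 5–10 µM. Simultaneous readings compare different concentrations, while early readings above about 20 µM can understate uncoupled activity through substrate inhibition.

5. Confirm ratios above 1 with a second donor system and a non-electrogenic reductase control, because donors can generate gradients. Follow up ratios near 1 with a direct potential measurement, because turnover may be insensitive to an existing gradient.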